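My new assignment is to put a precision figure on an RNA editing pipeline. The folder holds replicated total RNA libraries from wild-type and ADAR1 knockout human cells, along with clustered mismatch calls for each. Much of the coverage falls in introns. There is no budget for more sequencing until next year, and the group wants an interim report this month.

What would make a call demonstrably false? I need cells that cannot edit, and these still have the ADAR2 gene. That enzyme can support close to half of clustered Alu editing, across most edited transcripts and especially their introns. Calling every survivor an error would understate precision.

For now, I'll recount each wild-type cluster in both genotypes as E = G/(A+G), excluding those with poor coverage. Reproducibly reduced clusters are ADAR1-dependent. Persistent ones are false only if a genomic variant or misalignment explains them, and otherwise remain unresolved. With D dependent and U unresolved clusters among N evaluable ones, I'll report precision between D/N and (D + U)/N.

I can't borrow a correction factor, because other groups' findings conflict and cells with little ADAR2 may retain much less. I'll gauge our residual by calling clusters afresh in the knockout and comparing editing-type transitions against C-to-T and G-to-A.

Next year's priority is an ADAR1/ADAR2 double knockout. Then I can accept clusters with 1 − E(double)/E(wild type) ≥ 0.85, reject unchanged ones, and leave only intermediate cases open.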